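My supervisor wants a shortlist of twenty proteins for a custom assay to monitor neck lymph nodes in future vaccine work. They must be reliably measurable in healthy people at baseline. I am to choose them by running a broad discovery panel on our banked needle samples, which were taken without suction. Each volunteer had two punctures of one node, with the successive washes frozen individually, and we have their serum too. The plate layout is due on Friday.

A rushed shortlist would omit good markers because I had screened the clear-looking first punctures, where low, uneven recovery can make proteins seem unreliable. I will screen the first wash of the second puncture, unpooled, which tends to be richer and more consistent. Pink tubes stay in. Washing dilutes needle contents about a hundredfold, so I will run each person's serum at 1:100 and favor proteins repeatedly detected only in aspirates, using one cutoff. The advantage is not firmly established, so I will also compare both punctures in a few volunteers.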